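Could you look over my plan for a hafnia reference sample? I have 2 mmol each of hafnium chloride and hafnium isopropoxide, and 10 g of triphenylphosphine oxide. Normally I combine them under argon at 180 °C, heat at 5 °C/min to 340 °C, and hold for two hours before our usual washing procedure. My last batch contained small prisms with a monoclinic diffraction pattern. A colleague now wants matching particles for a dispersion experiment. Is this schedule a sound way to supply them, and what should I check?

Your schedule is sound, and you can run it as written.

The heating history matters when this reaction is run in trioctylphosphine oxide, or TOPO. In that solvent, a gradual climb to 340 °C gives monoclinic rods, probably because crystals nucleate on the way up. Anyone who wants tetragonal dots has to tip the premixed solids into TOPO that is already at 340–390 °C.

Your solvent is triphenylphosphine oxide. It gives monoclinic prisms with either procedure, and hot addition makes essentially no difference to their size or shape. Your earlier product is therefore the expected one, and opening a very hot flask would gain you nothing.

1. In a glovebox, weigh 0.64 g of hafnium chloride and 0.95 g of hafnium isopropoxide, assuming you have the isopropanol adduct. Keep both sealed against moisture.
2. Put the 10 g of degassed triphenylphosphine oxide under argon in a three-neck flask. Check the label, since the two solvents have similar names.
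3. Bring it to 180 °C and add the precursors with stirring. Work behind a shield and vent into the hood, because the reaction can release flammable and corrosive vapors.
4. Heat at 5 °C/min to 340 °C and hold for two hours.
5. Cool and wash exactly as you did last time, so that the two batches receive the same surface treatment.
6. Confirm the monoclinic phase by X-ray or wide-area electron diffraction.
7. Measure a few hundred particles by TEM, and compare their lengths and widths with those of the previous batch.

If the patterns and size distributions agree, hand the sample to your colleague. If they differ, start with routine checks of reagent dryness, weighing and the temperature probe.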